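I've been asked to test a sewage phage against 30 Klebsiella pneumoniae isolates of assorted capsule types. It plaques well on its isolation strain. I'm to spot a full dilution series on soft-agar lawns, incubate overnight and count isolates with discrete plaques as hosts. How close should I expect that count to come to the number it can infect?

Concentrated lysate can clear bacteria without multiplying, but insisting on discrete plaques excludes those false positives. That insistence, though, makes a positive depend on taking one particular visible form, and anything real that takes another form goes uncounted. Microscopists meet this when they score protein recruitment by overlap with mitochondria: protein that gathers just alongside can score nothing.

My equivalent would be a phage that multiplies without making a distinct hole in the lawn, so the count may be low. That happens in Acinetobacter baumannii, another species with variable capsules, where blank or merely cleared lawns can hide replication in broth. The cause is unknown and Salmonella can lean the other way, so for Klebsiella it's only a suspicion.

To settle it, I'll give each plaqueless isolate about 10^4 PFU/ml in triplicate broths, grow them for three days with daily 1:100 transfers, and titre filtrates on the isolation strain. Turbidity won't do, since replication needn't dent growth. If known-host, phage-only and bacteria-only controls behave, any isolate holding the titre well above carryover goes down as a host in liquid.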